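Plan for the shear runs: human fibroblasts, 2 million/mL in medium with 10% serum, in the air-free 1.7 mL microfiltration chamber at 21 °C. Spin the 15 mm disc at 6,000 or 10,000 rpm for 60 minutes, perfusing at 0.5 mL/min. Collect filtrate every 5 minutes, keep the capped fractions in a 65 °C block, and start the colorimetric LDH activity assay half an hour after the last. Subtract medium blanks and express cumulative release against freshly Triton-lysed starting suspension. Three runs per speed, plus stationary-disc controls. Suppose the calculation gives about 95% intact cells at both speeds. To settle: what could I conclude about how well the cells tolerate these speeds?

I'll follow the LDH from a broken cell to the plate, since the calculation counts any missing activity as intact cells. It first enters serum-containing medium at 21 °C. Could it decay there? LDH is generally stable for hours under those conditions, and there is no air interface to denature it. With 1.7 mL perfused at 0.5 mL/min, it stays only about 3.4 minutes on average, so that loss should be negligible.

Next it crosses the membrane. Some could remain with debris or stick to surfaces, but the enzyme is far smaller than microfiltration pores, and serum competes for binding sites. Barring heavy fouling, I expect most to reach the fractions, apart from what is released in the last few minutes.

Then it sits at 65 °C, for 30 minutes in the last fraction and about 85 minutes in the first. That is enough to denature most human LDH, especially the heat-labile, M-rich isoenzymes that dominate in fibroblasts. The caps prevent evaporation, but the assay needs active enzyme. The earliest fractions, which would contain any initial burst of damage, are heated longest.

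Finally, I divide what survives by a fresh Triton lysate that was never heated. Blanks cannot restore the lost activity, and the stationary controls will look reassuringly low either way. If, for illustration, a tenth of the activity survived, 50% lysis would read as 95% intact, and survival could well be lower than that.

So I couldn't conclude that the cells tolerate either speed, or that the speeds are equally gentle. I would expect a nearly intact reading almost regardless of the damage. I'd repeat the runs, holding fractions at room temperature and assaying promptly, with a lysate held alongside them, and count viable cells recovered from the chamber against the number loaded. Heating some lysate at 65 °C for 30 and 85 minutes would confirm the loss, but wouldn't rescue the original data.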